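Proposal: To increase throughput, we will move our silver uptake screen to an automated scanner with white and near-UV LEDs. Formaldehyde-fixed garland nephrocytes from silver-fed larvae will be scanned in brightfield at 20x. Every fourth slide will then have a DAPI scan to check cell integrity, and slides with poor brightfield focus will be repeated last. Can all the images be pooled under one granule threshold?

Review: This schedule gives specimens different illumination histories. A common threshold is unsafe whenever illumination changes the colour being thresholded.

Here, first scans may miss pale granules, while repeats made after DAPI imaging may reveal them. Normal lines could be called defective merely because they were scanned once.

Silver inclusions in these cells can be yellowish, and about 10 seconds of DAPI-filtered mercury light turns them permanently brown, probably by reduction. Whether your LED does so, and how quickly, needs checking.

Scan a spare control after 0, 5, 10, 20 and 40 cumulative seconds of UV, continuing if it is still darkening. Choose the shortest dose giving a plateau, or use a mercury lamp if the LED is ineffective. Program that exposure for every field before brightfield capture, avoiding overlaps, and set the shared threshold on developed controls.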